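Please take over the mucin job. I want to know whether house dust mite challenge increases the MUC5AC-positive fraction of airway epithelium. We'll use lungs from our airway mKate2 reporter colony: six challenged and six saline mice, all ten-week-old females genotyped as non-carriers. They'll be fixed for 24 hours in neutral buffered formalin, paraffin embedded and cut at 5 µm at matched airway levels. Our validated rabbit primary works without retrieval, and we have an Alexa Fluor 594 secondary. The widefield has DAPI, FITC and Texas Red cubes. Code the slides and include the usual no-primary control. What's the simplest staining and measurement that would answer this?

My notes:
A red secondary in an mKate2 colony gives me a moment's pause, because mKate2 and Alexa Fluor 594 would both come through the Texas Red cube. These twelve mice are genotyped non-carriers, though, so they have no reporter protein. Whether it survives paraffin processing is irrelevant, and I have no reason to change fluorophore.

Formalin-fixed lung does glow by itself, especially elastin and red cells, and challenge will bring in eosinophils. Most of that lies beneath the epithelium, outside the region I'll outline. Packed mucin granules should be much brighter than what remains, and the no-primary control will show the background. Moving to FITC would probably make it worse.

Will the mucin still be there to stain? Goblet cells discharge, and formalin preserves the luminal mucus layer poorly. But I'm measuring intracellular stores, which survive routine processing and usually rise greatly after house dust mite, from almost nothing in saline airways. Some secretion won't erase that contrast. Fixation is the same 24 hours throughout, and the antibody works without retrieval, so unequal masking isn't a concern either.

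The denominator will shift too, since challenged epithelium thickens. Dividing by epithelial area could make the increase look smaller than dividing by basement membrane length would. Still, the positive fraction is exactly what was requested, and matched airway levels take care of the proximal-to-distal gradient in goblet cells.

I'm quite sure the ordinary method will do. I'll dewax, rehydrate, block, apply the rabbit primary without retrieval, then add the 594 secondary and DAPI, running the no-primary slide alongside. On coded slides, I'll pick airways in DAPI and capture Texas Red at one unsaturated exposure. I'll outline epithelium from its base to its apical surface, excluding the lumen, apply a single threshold, and divide positive area by epithelial area. Each mouse contributes one value, and I'll compare the six challenged animals with the six saline animals.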